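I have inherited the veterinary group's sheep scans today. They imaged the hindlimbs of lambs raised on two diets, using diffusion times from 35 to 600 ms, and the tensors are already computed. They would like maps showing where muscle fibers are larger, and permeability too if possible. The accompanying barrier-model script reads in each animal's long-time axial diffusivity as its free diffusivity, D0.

That input needs my attention first. In healthy human legs, fitted D0 sits roughly a tenth below axial diffusivity. If I overstate it here, the model will see extra restriction and return thinner, leakier fibers. But the human factor of 0.9 rests on one scanner and no histology, so I need a value for lambs.

I'll average radial diffusivity over a large muscle in every animal and let D0, membrane time τ and density ζ all float. Dividing D0 by mean axial diffusivity past 50 ms gives me a flock ratio. That ratio times each lamb's axial mean becomes its fixed D0. I'll also take my τ limits from these regional fits, then map diameter as 2√(D0·τ)/ζ.

Sensible-looking sizes won't reassure me, since random parameters produce those as well. I'll plot random draws beside my histograms, shift D0 by ±10%, and check against the regional free fits. If τ crowds its floor, I'll suspect D0 is still high.

The diet comparison gets diameter alone. Permeability, √(D0/(4τ)), would mainly hand my own settings back to me.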